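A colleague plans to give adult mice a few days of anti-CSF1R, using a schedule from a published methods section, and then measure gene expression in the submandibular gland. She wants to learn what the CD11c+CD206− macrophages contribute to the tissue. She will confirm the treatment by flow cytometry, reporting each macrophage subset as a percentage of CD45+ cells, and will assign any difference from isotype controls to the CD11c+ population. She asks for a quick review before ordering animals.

The treatment will markedly deplete CD11c+CD206− macrophages, but her interpretation also requires the rarer CD206+ cells to survive. Labs disagree on that outcome, which ranges from relative sparing to heavy loss. She should budget for both populations falling.

Her proposed check cannot settle the matter. Most CD45+ cells in this gland are macrophages, so depletion shrinks the denominator, and a subset can keep its percentage while its numbers drop.

She should first give her exact schedule to three or four mice, with an equal number of age- and sex-matched isotype controls. One gland from each goes to flow cytometry with counting beads, giving absolute numbers of both subsets. The other is sectioned and stained for IBA1 and CD163, which substitutes for CD206, because flow is reported to undercount CD206+ cells.

She can call the depletion selective for cell number if both methods show CD206− cells falling and CD206/CD163+ cells holding steady. If both decline, even unequally, expression changes cannot be assigned to either alone. The recommendation is to order only the six to eight pilot mice now and size the main cohort from their counts.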